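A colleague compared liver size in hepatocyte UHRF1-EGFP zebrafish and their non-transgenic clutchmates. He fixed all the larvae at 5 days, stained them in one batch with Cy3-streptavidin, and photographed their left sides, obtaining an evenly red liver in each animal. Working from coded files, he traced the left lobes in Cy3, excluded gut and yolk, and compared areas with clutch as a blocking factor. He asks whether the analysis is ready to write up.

The analysis is sound, and he can write it up with Cy3 as the label for both groups.

Streptavidin outlines become misleading when one group's hepatocytes lose the endogenous biotin signal. UHRF1-overexpressing livers do this by 7 days, while clutchmates continue to stain. An experiment reaching that age would need EGFP outlines for the transgenics, supported by a comparison of the two labels at an age when both are present.

His larvae were all fixed at 5 days, before that loss, and every liver stained evenly. No animal was dropped for lack of signal, and there are no dark regions to shrink an outline. He has no reason to retrace the transgenics in green or introduce another reporter.

The remaining choices are also appropriate. Coding the files limits tracing bias, and blocking by clutch accounts for differences between families. He should give the genotype effect with a confidence interval, call the measurement projected left-lobe area, and state that the conclusion applies to 5-day larvae.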